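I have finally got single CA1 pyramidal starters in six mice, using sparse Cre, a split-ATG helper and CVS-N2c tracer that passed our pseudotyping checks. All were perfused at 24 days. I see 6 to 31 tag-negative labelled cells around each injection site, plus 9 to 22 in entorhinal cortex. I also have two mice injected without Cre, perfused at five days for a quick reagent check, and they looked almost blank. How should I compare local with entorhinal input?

Prepare several new no-Cre mice with matching batches, doses, coordinates and sampling, and wait 24 days. Your five-day checks miss labelling that builds up later. Leaky TVA lets even clean tracer into tag-negative neighbours despite the split-ATG design, and this could account for every local cell in your sparser brains.

Check that control entorhinal cortex is empty, then calculate (mean local − mean control local)/mean entorhinal. Next, redo each mouse's ratio subtracting the highest control count. Keep mice that fail to exceed it, marking their local labelling indistinguishable from background. Report raw, control and corrected numbers, claiming only what survives.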